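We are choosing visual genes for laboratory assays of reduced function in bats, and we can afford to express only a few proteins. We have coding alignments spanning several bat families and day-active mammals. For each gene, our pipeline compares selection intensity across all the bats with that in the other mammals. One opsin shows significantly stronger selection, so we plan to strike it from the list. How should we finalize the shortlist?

Keep the opsin until you have tested the families separately. Each family accumulates substitutions under its own regime, giving ω(family) = ω(reference)^K, with ω denoting dN/dS. A pooled RELAX fit replaces those exponents with one. An influential family can therefore produce K > 1 while another has K < 1, and your filter would discard a good candidate.

For every gene, test each adequately sampled family against one explicit outside reference, leaving other bats unlabelled, and correct for multiple tests. Shortlist the significantly relaxed combinations of gene and family, then let the assays assess function.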